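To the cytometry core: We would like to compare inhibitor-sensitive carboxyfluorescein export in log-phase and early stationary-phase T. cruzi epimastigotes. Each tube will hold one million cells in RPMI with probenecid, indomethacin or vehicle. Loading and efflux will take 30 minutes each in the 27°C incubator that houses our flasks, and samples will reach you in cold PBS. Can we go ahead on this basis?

Thank you for the details. You will be comparing the sizes of two inhibitor responses, both obtained in an environment intended for propagation. Where such an environment supports only a low rate of the activity under study, every response is squeezed towards zero. A real difference between two groups can then be smaller than the scatter between tubes.

Your two drugs give just such small responses at 27°C. Both growth phases could look nearly negative, and you might report that export is negligible, or independent of culture age, when the assay had too little range to tell.

Please amend the design before booking. Although epimastigotes are cultured at 27°C, these inhibitors put several times as many cells into the dye-retaining gate at 37°C. Faster clearance from the controls is the probable explanation, but it hasn't been established.

Run both phases at 37°C for detection, and duplicate them at 27°C to describe behaviour at the vector's temperature. Titrate around 7.5 mM probenecid and 600 µM indomethacin, keep them present in both incubations, and prewarm the efflux medium. Bring us an iced aliquot taken from each tube after loading, so that we can distinguish uptake from export, along with viability samples for every warm treatment. We will set a separate gate for each phase and temperature, at the 95th percentile of its vehicle control.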